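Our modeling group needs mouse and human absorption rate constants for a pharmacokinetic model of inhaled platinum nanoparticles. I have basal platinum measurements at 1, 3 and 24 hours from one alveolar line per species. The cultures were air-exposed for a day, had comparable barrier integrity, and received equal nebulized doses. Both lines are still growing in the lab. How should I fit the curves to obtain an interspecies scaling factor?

Find out how much liquid covers each line before fitting. A constant fitted to basal platinum combines passage through that liquid with passage through cells. Depths can differ severalfold, so your scaling factor could carry a culture artifact into every prediction.

Repeat your culture schedule, using the same media, with about ten additional inserts per line. At exposure time, withdraw their surface liquid without rinsing. Calculate depth in µm as 10 × volume (µL) / area (cm²), using confocal imaging below about 10 µm. Add the nebulizer's contribution, then compare initial concentrations (µg/mL) as 10 × dose (ng/cm²) / total depth (µm).

Expose the remaining inserts within the range where fractional crossing is dose-independent, then immediately wash the undersides and replace the plates. Quantify platinum separately in apical rinses, cells and basal medium, checking recovery against empty wells.

If depths match, this concern shrinks. If the deeper culture holds platinum apically and catches up later, rerun at equal depths with verified barriers before fitting. Do not simply rescale the constants by depth, because its causal role is unconfirmed and no correction has been validated.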